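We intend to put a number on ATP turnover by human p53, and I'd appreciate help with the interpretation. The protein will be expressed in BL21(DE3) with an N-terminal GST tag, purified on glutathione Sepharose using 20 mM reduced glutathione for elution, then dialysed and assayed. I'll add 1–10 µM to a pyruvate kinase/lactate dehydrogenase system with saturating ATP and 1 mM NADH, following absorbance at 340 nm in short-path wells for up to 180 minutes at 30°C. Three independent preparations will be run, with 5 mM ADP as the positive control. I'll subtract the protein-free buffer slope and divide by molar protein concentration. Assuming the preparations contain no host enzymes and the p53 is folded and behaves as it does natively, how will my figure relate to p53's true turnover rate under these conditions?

The coupled system oxidises one NADH per ADP released, so the blank-corrected slope, converted using the NADH extinction coefficient and actual path length, gives the rate of ATP hydrolysis.

The retained GST tag deserves consideration because it is absent from the blank. However, GST is a glutathione transferase with no recognised ATPase or NADH oxidase activity. Dialysis removes most glutathione, and any remainder would not appreciably consume NADH without a host enzyme such as glutathione reductase, which is excluded by assumption.

Background drift matters more for sensitivity. As a rough example, 0.01 turnovers per minute at 10 µM protein would consume 18 µM NADH in three hours, about 2% of the supply. Subtraction removes spontaneous ATP and NADH breakdown on average, but variation between blanks sets the detection limit.

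Under the stated assumptions, the figure should match p53's true turnover rate within experimental error, expressed per subunit if concentration is calculated from the fusion monomer's mass. Use the linear portion and confirm that the rate scales with protein. Because p53 has no recognised ATPase domain, the true value may be near zero, and a slope indistinguishable from the blank should be reported as an upper limit.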